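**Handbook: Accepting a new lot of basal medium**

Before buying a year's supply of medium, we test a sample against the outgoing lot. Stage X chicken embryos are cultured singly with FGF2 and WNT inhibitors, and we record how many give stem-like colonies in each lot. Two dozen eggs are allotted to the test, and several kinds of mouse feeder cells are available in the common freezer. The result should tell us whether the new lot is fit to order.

Colony yield in this assay depends heavily on the feeder. Most embryos succeed on STO cells, but only about a tenth do on the customary primary mouse embryonic fibroblasts, which would make good medium look bad.

1. **Use one STO batch throughout**, so that only the medium varies. Stop its growth with 10 µg/mL mitomycin C for two hours, wash, and plate on 0.1% gelatin a day ahead.
2. **Add IWR-1 and XAV-939 to both lots.** The pair works best on STO but cannot compensate for primary feeders.
3. **Hold FGF2 at 4 ng/mL**, because 10 ng/mL or more impairs passaging.
4. **Feed daily and score after two to three days.** Divide embryos giving flat colonies with large nuclei by embryos seeded. Score early because even healthy cultures last only several passages.
5. **If both lots fail, check the feeders first**, since both share them.

These expectations rest on one breed in one laboratory, so let the outgoing lot set your baseline. A test this small reveals only gross defects.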